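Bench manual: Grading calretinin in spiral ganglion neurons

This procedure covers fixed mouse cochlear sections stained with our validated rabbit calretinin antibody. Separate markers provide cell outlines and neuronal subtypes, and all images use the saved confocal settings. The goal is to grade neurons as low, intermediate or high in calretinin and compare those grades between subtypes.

1. Confirm the ranking before grading. Co-stain several mice with a goat calretinin antibody, preferably targeting a different epitope. A specific antibody can still underlabel one subtype, and neither replication nor percentile cutoffs will correct that.

2. Titrate both reagents, run each alone and switch their fluorophores, because competition and channel effects can distort the comparison.

3. Measure background-subtracted means A and B inside the independent outlines, so that faint neurons are included.

4. For clear positives, compute d = log2(A/median A) − log2(B/median B) using field medians. Plot it by subtype and size, with confidence intervals across mice, because pooled correlation can hide a discordant subtype. A one-unit separation indicates twofold disagreement.

5. Grade with each antibody and cross-tabulate. Accept only effects that share a direction and clearly exceed the disagreement, since others may depend on the reagent.

6. Resolve conflicts with endogenous tagging or mass spectrometry, because averaging cannot reveal which stain is right. Meanwhile, report labeling intensity and name the antibody.

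These precautions are reasoned from limited evidence and have not been formally validated.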